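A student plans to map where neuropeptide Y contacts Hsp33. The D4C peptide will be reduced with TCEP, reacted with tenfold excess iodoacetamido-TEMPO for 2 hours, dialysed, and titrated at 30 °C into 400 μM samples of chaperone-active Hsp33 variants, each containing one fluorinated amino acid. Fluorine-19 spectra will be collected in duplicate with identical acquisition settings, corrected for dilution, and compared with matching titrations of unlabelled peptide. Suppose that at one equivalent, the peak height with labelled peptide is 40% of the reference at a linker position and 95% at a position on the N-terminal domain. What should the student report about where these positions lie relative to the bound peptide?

The reference is unlabelled peptide, so the two titrations differ by the whole TEMPO group as well as by its unpaired electron. Could the tag alter binding enough to produce the difference in peak height?

At 400 μM of each partner, occupancy is fairly insensitive to modest changes in a micromolar affinity. For illustration, a tenfold change in dissociation constant, from 1 to 10 μM, only lowers the bound fraction from about 95% to 85%. The direction also matters. If the tag weakened binding, less nitroxide would reach the protein and the ratio would move towards 100%. To mimic a 60% loss without proximity, one small group near the flexible end of a 36-residue peptide would have to cause substantial extra exchange broadening at the linker that the same peptide otherwise does not. That is much less likely than ordinary paramagnetic relaxation. Broadening from complex formation is already represented in the reference, and the 95% value argues against general losses from aggregation or free radical in solution. The tag's effect on binding is therefore unlikely to change the interpretation.

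The student should report that the linker position lies close to the spin label on residue 4 of bound neuropeptide Y, while the N-terminal domain position lies farther away. Paramagnetic relaxation falls with the sixth power of distance. As a rough guide, a ratio of 0.40 suggests that the fluorine comes within about 15 Å of the nitroxide, at least part of the time, whereas 0.95 is essentially no effect and suggests more than about 20 Å. Precise distances would require linewidths, a correlation time and the bound fraction.

These distances refer to the labelled end of the peptide and the two sites probed. They support a binding site that places the peptide's N-terminal region at or near the Hsp33 linker.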